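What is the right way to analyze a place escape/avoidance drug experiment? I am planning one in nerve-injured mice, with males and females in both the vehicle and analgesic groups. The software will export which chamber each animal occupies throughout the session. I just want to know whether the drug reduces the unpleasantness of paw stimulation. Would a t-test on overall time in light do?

That could miss a real effect. In nerve-injured C57BL/6J mice on one protocol, males progressively move toward the light while females can show no detectable increase. Totals can hide this, and pooling could dilute your result.

Graph the vehicle animals by sex in five-minute bins, scoring each mouse as final minus initial percent time in light. Without unstimulated controls, a rise could still be habituation. If a sex's mean score has a confidence interval entirely above zero, compare its drug and vehicle scores. Otherwise, show its data and label the drug result inconclusive.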